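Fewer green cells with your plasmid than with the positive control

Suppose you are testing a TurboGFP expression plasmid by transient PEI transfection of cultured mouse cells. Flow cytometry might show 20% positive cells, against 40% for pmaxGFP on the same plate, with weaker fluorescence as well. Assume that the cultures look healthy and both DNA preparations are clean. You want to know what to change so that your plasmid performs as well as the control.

Start with the reporter. Replacing the kit GFP with TurboGFP lowers both brightness and percent positive in transiently transfected mammalian cells, including mouse cells. These readings alone are therefore no evidence of a faulty backbone or poor delivery, and adjusting the transfection leaves the mismatch in place.

Percent positive does not measure DNA uptake directly, because it omits expressing cells that are too dim to clear autofluorescence. It is sensitive to brightness wherever positives merge with negatives on the histogram. When both positive populations stand well clear, the percentages are probably comparable, although comparing brightness still requires the same reporter.

To find out whether anything needs fixing, follow these steps.

1. Put the identical reporter insert into both backbones, for example by cloning your exact TurboGFP insert into the kit backbone in place of its GFP. This step matters most, and a closely related GFP is no substitute.
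2. Prepare six-well cultures at 50 to 80% confluence for the two matched plasmids, original pmaxGFP and a nonfluorescent plasmid.
3. Combine 2 μg DNA and 2 to 5 μg PEI in 250 μl serum-free DMEM per well, keeping the amounts equal across plasmids.
4. Wait 15 minutes at room temperature. Take off the culture medium, drip on the complexes, and follow with 2 ml complete medium.
5. Harvest at 48 hours, gate on intact cells, and set the positive threshold from the nonfluorescent well.
6. Compare percent positive and mean intensity of positives between the matched plasmids.

If the matched pair read about the same, keep your vector and transfection method, even though both plasmids trail original pmaxGFP. If yours remains lower, test its promoter and intron first. For a vector driven by human EF1A, substitute CMV with a chimeric intron and expect roughly double the brightness and percent positive.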